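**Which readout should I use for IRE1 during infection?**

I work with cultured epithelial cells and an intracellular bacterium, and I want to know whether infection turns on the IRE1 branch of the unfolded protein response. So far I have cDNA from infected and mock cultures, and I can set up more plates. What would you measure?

Most people assay XBP1 splicing, which can miss active IRE1. Splicing also needs the ligase RTCB, which infection may deplete, whereas IRE1 signalling to JNK needs no splicing.

Make lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours. Calculate phospho-Ser724/total IRE1, divided by the same ratio in time-matched mock. Probe RTCB and phospho/total JNK too, using IRE1 knockdown to confirm band identity and JNK dependence. Reproducibly increased phosphorylation indicates activation even without splicing. Reports of this mismatch are inconsistent, so test your system by scoring both outputs separately.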